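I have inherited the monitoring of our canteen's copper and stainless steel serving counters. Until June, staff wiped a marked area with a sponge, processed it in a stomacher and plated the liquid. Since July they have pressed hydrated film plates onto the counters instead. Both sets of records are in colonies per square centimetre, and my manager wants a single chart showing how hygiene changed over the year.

I can't join these records, because the switch alone could resemble a hygiene failure. On copper, contact plates can yield 100–1,000 times more colonies than sponges or swabs, although steel shows little difference. Injured cells probably revive on gel but die during wiping and stomaching, so a steel correction won't transfer.

I'll chart the periods separately and sample adjacent, equal areas both ways, calculating mean log10(contact count) − mean log10(sponge count) for each metal. Blank sponges make that gap a lower bound. Our counters may show less than laboratory cultures do.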